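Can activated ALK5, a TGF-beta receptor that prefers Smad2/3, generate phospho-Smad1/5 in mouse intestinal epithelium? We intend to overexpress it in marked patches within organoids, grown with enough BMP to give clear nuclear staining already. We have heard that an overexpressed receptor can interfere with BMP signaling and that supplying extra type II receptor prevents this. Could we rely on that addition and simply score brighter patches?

Staining in a patch is the BMP signal that survives plus whatever ALK5 contributes. Both terms can change, so brightness alone determines neither. With no extra partner, activated Baboon, a fly relative of ALK5, abolishes the wing pouch phospho-Mad gradient, despite raising phospho-Mad in cultured cells that overexpress Mad. Your patches may darken too.

The proposed fix rests on the reasonable suspicion that Baboon takes the shared type II receptor Punt away from BMP complexes, although excessive dSmad2 activity might be responsible instead. Baboon with extra Punt does give phospho-Mad throughout the domain, which Punt alone does not. However, an increase in either term would look that way, so extra partner is no guarantee of restored BMP signaling. The terms need separate tests.

1. Begin with loss, which matters most. Stain marker-only and ALK5 organoids together. Where signal is normally high, calculate R = background-subtracted intensity inside patches divided by that in comparable neighbors. Include BMP type I receptor knockdown as a benchmark. If ALK5 lowers R relative to marker alone, treat it as inhibiting BMP signaling.

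2. Ask what ALK5 can add by depleting Smad2/3 with and without the transgene. In the wing pouch, the preferred substrate restricts Baboon's phosphorylation of Mad, and removing it exposes strong staining.

3. Repeat that combination with the BMP type I receptors knocked down. Signal that persists points to ALK5's own output.

4. If R fell, investigate why by adding a type II receptor that both pathways can use, alongside a partner-only control. Attribute the loss to competition only if the recovered signal depends on the BMP type I receptors.

5. Use loss-of-function mutants for any claim about normal ALK5, since endogenous Baboon does not detectably suppress phospho-Mad in fly gut.

For your question, run the first three steps without extra type II receptor.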